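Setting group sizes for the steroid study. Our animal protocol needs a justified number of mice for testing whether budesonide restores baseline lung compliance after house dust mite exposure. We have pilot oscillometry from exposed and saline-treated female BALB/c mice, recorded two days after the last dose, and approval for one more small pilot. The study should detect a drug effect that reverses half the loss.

1. Repeat the pilot with full-range pressure–volume curves. Expect a deficit near 35%, whereas oscillometry shows about 3% and partial loops 6%, demanding enormous groups.
2. Degas under deep anesthesia to standardize starting volume: give pure oxygen for five minutes, then occlude the airway for five. This is terminal.
3. Inflate slowly to 40 cmH₂O and deflate to −10. Take compliance as ΔV/ΔP at 3–7 cmH₂O, where deflation is linear.
4. Enter this pilot's deficit Δ and standard deviation in n ≈ 16[SD/(0.5Δ)]² per group, because you expect half reversal.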